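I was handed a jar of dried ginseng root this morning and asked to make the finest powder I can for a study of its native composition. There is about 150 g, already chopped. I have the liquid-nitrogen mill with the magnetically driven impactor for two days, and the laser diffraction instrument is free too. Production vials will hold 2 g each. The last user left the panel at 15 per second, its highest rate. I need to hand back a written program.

My first thought is to leave the rate alone and grind until the powder is fine enough. But that assumes each blow stays equally effective as the rate climbs. In these mills the finest powder can come from the middle of the range, and the top can leave it around twice as coarse. More cycles are unlikely to rescue that. Perhaps the field turns the impactor around early, though I know of no test of that idea. Either way, rate comes first.

I'll begin with 2 g at 10 per second, precooled for 5 minutes, then ground in four 3-minute cycles with a minute of cooling between them. Fresh 2 g loads will get identical timing at 8, 12 and 15. I want close spacing in the middle, since being off by two could make the particles half again as large.

For each powder I'll divide every bin's volume fraction by its diameter, add the terms and take the reciprocal. That gives D[3,2], and the smallest wins. I'll also read D90, the diameter below which 90% of the volume lies, to catch surviving fragments.

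Duration is next. At the best rate I'll run four cycles of 1, 2, 3, 4 or 5 minutes and keep the shortest setting on the flat part of the curve. Tomorrow I'll mill independent loads at that rate and its neighbors to see whether the ranking holds. That matters because my starting numbers rest on a single root and mill.

If the sizer fails and I can't compare anything, I'll use four 4-minute cycles at 10 per second and label the program unverified. Roasting at 180 °C for 15 minutes might make the powder finer, but it changes composition, so it is out.

My written program will specify the material, load and vial, and say that changing any of them means comparing rates again.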